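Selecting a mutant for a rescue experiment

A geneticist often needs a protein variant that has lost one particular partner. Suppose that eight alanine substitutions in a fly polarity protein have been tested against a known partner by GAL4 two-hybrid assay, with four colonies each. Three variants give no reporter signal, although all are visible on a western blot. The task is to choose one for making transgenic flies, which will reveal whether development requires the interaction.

Score 100 individual colonies for each candidate, the wild type and both empty-vector controls before making any flies. Proteins that bind can give a signal in as few as 5–20% of colonies, so four blanks may come from a fully competent variant. Blotting cannot expose this, and mixing colonies conceals it. Choose a variant whose responding fraction falls to background in two transformations while the wild type stays above it, then verify the loss biochemically. How many pairs behave this way is unknown, so measure the wild-type fraction first.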